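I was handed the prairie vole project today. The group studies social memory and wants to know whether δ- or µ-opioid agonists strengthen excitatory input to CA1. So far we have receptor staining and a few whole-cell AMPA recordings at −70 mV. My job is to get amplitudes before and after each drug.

First I'll add 100 µM spermine to my internal. Losing native polyamines could inflate the currents even at this voltage, leaving no room for enhancement. Like tianeptine, δ agonists seem to ease polyamine block without needing disinhibition.

That idea rests mostly on mice, and not every lab agrees. I'll follow vole cells from break-in, alternating pipettes with and without spermine, and compare early growth and drug responses.

I'm less confident about µ agonists, since some merely disinhibit even in undialysed tissue. Mine will also get field recordings with and without a GABA-A blocker.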